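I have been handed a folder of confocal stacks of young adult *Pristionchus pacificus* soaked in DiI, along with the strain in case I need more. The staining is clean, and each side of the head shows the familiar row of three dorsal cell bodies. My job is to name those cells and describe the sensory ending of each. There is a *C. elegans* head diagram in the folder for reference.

The diagram would have me write ASK, ADL, ASI from front to back. But dye uptake can change between homologous neurons while the overall picture stays the same. In this species the putative ADF fills and ASI does not, so the row is most likely ADF, ASK, ADL. All three copied names would be wrong.

I need an anchor that is independent of uptake, so I will trace axons first. Only ADL bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. I expect that axon to lead to the posterior cell, and I will count forward from there. I will also stain fresh adults with DiO, which should mark only ADL and the more ventral ASJ.

Then I can describe the endings. The anterior cell should have two cilia on a bulbous base, although bundling may make them look single. The other two should have one each, even though ADL has two in *C. elegans*. I will write "putative ADF", since that name rests largely on the ending's shape.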